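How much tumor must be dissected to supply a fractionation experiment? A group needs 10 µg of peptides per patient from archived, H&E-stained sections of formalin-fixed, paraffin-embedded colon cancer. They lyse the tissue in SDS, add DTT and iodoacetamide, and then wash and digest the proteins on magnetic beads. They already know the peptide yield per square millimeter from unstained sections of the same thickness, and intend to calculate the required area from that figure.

Let A be the area and q the unstained yield per unit area. Recovered peptide is Y = A × q × r, where r is stained yield divided by unstained yield for equal tissue. Hence A = 10 µg / (q × r).

The group assumes r = 1. However, the dyes accompany the protein into the lysate, and reducing and alkylating there can push r as low as 0.2. Their calculated area could deliver just 2 µg.

Eosin reacting with iodoacetamide is a suspected, unproven cause. Since the loss arises when the reagents meet unwashed lysate, later washing cannot be trusted to reverse it. Washing beforehand brings r close to one.

So bind the proteins first, using ten times their mass of SP3 beads and 70% acetonitrile. Wash twice with 70% ethanol and once with acetonitrile. Resuspend in 50 mM ammonium bicarbonate, then reduce, alkylate and digest.

Evidence is limited to brain, so measure r fluorometrically on spare matched colon sections prepared this way, and use that value to calculate A.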